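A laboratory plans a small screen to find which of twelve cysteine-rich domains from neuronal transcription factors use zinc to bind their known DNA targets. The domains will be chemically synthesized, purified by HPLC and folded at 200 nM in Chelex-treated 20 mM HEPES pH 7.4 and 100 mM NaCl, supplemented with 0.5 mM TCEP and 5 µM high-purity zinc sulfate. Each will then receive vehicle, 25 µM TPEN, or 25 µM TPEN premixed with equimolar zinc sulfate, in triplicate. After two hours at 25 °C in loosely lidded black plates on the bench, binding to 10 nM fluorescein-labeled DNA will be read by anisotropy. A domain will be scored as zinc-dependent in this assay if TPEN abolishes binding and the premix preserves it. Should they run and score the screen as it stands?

My first question is whether the zinc is actually available to the peptides. You have 5 µM against 200 nM domain, a 25-fold excess, and HEPES, chloride and TCEP bind it only weakly. Acid carried over from HPLC should be negligible at this dilution in 20 mM buffer.

Next, the cysteines could oxidize in a loosely lidded plate, particularly once stripped of zinc. But 0.5 mM TCEP is in vast excess and is reasonably stable in air in HEPES over two hours, and Chelex has reduced the metals that catalyze oxidation. Those metals are also unlikely to displace much zinc, given the clean buffer and high-purity salt.

When you add TPEN, 25 µM is five times the total zinc, and its affinity is high enough to leave essentially none free. A very slowly exchanging site could survive two hours, but that only limits what a negative means, and you are scoring dependence in this assay. Could TPEN instead interfere directly with the peptide, DNA or dye? The premix is the appropriate control for that. It contains 30 µM total zinc against 25 µM TPEN, restoring about the original 5 µM excess, with enough margin for ordinary pipetting error.

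At the reading stage, evaporation should be modest and similar across treatments, and anisotropy is a ratio that tolerates small volume changes. A small domain may give a modest shift, and some may fail to fold, stick to the plate or bind too weakly at 200 nM. Those would show no binding in the vehicle wells, so they could not be mistaken for hits under your rule.

I see nothing here likely to produce a misleading score, and I am fairly confident in the design. Run and score the screen as it stands.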